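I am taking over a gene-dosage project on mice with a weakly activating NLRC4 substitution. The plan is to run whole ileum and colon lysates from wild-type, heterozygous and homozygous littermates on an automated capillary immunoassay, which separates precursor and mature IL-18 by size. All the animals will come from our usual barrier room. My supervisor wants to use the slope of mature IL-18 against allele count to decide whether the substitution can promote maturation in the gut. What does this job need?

The capillaries will tell me which form of IL-18 I have, but they cannot tell me what caused it to be there. Wild-type gut has a microbiota-dependent baseline, and all three of my genotypes will be colonized. A flat slope would therefore apply only to that room.

Homozygous V341A mice are the known example among NLRC4 mutants. Whole gut can show no clear mature excess with microbes present, yet show one in germ-free animals, where the wild-type signal is nearly gone. Colonization may mask the difference or may truly level it. For our allele, and especially for heterozygotes, I have to test what happens.

I will work in this order.

1. I will collect serum and colonic epithelium with the barrier tissues, assay the serum, and resolve both IL-18 forms in epithelium and whole gut. The epithelium may give only a precursor peak.
2. I will compare homozygotes with wild types before fitting any slope. A clear mature excess makes further housing groups unnecessary. A change restricted to serum or precursor gives me grounds to request germ-free animals, since our conclusion concerns maturation.
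3. For that request, I will allow months for a gnotobiotic core to implant heterozygous embryos in germ-free foster mothers and intercross the progeny in positive-pressure isolators.
4. I will sample age- and sex-matched littermates from both isolator and barrier colonies, keeping heterozygotes as an extra group.
5. I will quantify the mature peak within the assay's linear range, normalize it to tissue weight, and confirm cleavage by blot without pooling mice.
6. I will estimate genotype effects within each housing, because a germ-free excess would not prove a colonized one. If the phenotype vanishes in isolators, I will consider a need for microbial priming.

I will tell my supervisor that we should start with the expanded barrier harvest and should not rule out gut activity from its slope alone.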